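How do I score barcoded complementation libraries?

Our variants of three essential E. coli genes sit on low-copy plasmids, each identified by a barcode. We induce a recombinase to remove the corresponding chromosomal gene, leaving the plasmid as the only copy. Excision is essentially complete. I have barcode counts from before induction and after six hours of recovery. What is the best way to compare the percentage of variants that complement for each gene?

Most people would first count the barcodes remaining at six hours. That will probably overstate complementation, because removing a gene leaves its existing protein behind, and even arrested cells still supply barcodes. Useless variants fade at a different speed for each gene, so the error does not cancel in your comparison.

Instead, propagate the recovered pools in triplicate for roughly 15 additional doublings. Dilute before OD600 exceeds 0.5, and move about 1,000 cells per variant each time. Each passage contributes log2(final OD/starting OD) doublings. Read the barcodes at 0, 5, 10 and 15 doublings at matched depth per variant, and graph the proportion of variants with under about ten reads.

Score all three genes at the same point, once none of those graphs is rising appreciably. The timing is not established for your plasmid system, and extra gene copies could slow the losses, so go longer if necessary. Then divide the variants remaining by those present before induction. Very slow growers can wash out too, so inspect the trajectories and retest surprises individually.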